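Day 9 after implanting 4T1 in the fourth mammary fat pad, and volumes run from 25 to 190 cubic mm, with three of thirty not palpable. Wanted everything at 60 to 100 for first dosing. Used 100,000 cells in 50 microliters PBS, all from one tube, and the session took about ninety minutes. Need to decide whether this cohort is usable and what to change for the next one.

The cohort is probably usable with rolling enrollment. Measure daily or every other day, randomize each mouse as it reaches 60 to 100, and count that as its day 0. If you need one dosing day, widen the window to about 50 to 150 and stratify by volume. Set exclusions now, leaving out the oversized and nonpalpable tumors. If that leaves too few, drop an arm or call it a pilot.

The likeliest cause is ninety minutes in one tube, where cells settle, clump and lose viability in PBS. Plot volume against injection order. A trend implicates the suspension, while random scatter points toward leakage or missing the pad.

Next time, keep cells on ice in one aliquot per cage, mix gently before loading each syringe, and prepare fresh batches so none waits much over 30 minutes. Check viability before and after, aiming above 90%. Your dose and volume are fine. Inject slowly and pause for five to ten seconds before withdrawing. If placement remains inconsistent, use 1:1 Matrigel or expose the pad through a small incision, protocol permitting.

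Even good implants vary more than your window allows, so implant about 25 to 30% extra and start measuring on day 5.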